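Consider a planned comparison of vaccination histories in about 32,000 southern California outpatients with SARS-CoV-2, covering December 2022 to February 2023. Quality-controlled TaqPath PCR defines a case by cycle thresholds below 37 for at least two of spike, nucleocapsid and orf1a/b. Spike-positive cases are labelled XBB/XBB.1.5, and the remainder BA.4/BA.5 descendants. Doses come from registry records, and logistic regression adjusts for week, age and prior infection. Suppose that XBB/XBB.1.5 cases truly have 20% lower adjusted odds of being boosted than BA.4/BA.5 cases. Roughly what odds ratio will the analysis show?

The lineage assignment rests on the spike 69–70 deletion, which abolishes the TaqPath spike signal. BA.4/BA.5 descendants, including BQ.1 and BQ.1.1, carry it, whereas XBB does not. These two groups dominated that winter, so the question is how much mixing remains.

Other spike-positive lineages, chiefly BA.2.75 descendants such as BN.1 and CH.1.1, made up roughly 5% of infections. They might form 10–20% of the spike-positive group overall, with a larger share in December and a much smaller one by February. If their booster histories resembled those of BA.4/BA.5 cases, the true log odds ratio of −0.22 would shrink to roughly −0.18 to −0.20, giving an odds ratio of 0.82–0.84. Erasing the association would require them to dominate the group or to have a strong opposite association with boosting.

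Weak XBB specimens could also lose spike while the other two targets stayed below 37. This happens mainly within a few cycles of the detection limit, whereas most outpatient specimens have thresholds of roughly 18–30, a hundredfold or more above that limit in RNA. Misassigning a few percent of XBB cases would move the estimate by only about 0.01–0.02, mostly through the late weeks, when true BA.4/BA.5 cases are scarce.

The analysis should therefore show an odds ratio of about 0.8 for being boosted in XBB/XBB.1.5 versus BA.4/BA.5 cases, probably slightly attenuated to 0.82–0.85. With 32,000 cases, the 95% interval should extend roughly 0.05 either side and exclude 1.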